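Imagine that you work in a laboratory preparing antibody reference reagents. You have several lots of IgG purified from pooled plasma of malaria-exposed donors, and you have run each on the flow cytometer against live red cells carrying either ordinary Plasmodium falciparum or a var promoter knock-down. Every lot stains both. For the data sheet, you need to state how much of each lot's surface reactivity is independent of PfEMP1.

You might divide the knock-down signal by the parental one, but you could be claiming double the true value, because knocked-down parasites seem to go on displaying some PfEMP1. So use an SBP1 knockout, or shave the knock-down cells with trypsin for 15 minutes at 37 °C before staining. Remember the concentration: 10 µg/mL generally takes off PfEMP1 and reportedly leaves RIFINs, while 1 mg/mL takes both. Now subtract backgrounds and divide that signal by the untreated parent's. The supporting evidence is modest, so confirm by Western blot that your RIFINs survived.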